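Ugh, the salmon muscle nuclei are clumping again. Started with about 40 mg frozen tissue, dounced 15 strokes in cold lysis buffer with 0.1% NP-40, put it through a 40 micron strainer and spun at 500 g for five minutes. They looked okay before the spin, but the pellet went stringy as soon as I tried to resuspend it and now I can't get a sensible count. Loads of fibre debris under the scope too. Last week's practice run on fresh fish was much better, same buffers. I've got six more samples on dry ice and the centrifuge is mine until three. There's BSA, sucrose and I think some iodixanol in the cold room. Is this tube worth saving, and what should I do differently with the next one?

I'd let that tube go. Stringiness means nuclei have burst and released DNA, and DNase rescue would compromise ATAC or any other DNA readout. Most likely, freezing left them too fragile for your usual douncing, and pelleting with debris finished them off.

Try just one sample next, keeping the rest on dry ice. Crush about 20 mg while frozen and let it thaw in 2 ml of cold lysis buffer with 250 mM sucrose and 1% BSA. Give it five loose strokes, check under the scope, and add tight strokes only as needed. Filter at 70 microns if you can, then 40.

Skip the pellet and use the iodixanol, which also removes fibres. Check the stock (usually 60%) and dilute it in detergent-free buffer. Mix the filtrate 1:1 with 50%, layer over 30% on top of 40%, and spin at 3,000 g for 20 minutes at 4°C, ideally in a swinging bucket, brake off. Collect the 30/40 interface with a wide-bore tip, dilute in buffer with BSA, and count.

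If nuclei look ragged before spinning, halve the NP-40. If there's no iodixanol, dilute the filtrate fivefold in detergent-free sucrose and BSA buffer and spin at 300 g for ten minutes, accepting more debris. Allow 45 minutes for the trial, and return the others to the freezer if three o'clock looks tight.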